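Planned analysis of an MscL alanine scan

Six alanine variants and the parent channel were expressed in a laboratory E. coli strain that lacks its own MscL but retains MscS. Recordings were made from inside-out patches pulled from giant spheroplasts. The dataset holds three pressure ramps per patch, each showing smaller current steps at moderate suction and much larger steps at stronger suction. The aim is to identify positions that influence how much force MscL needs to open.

Divide the pressure at the first MscL opening by the pressure at the first MscS opening in the same ramp. This ratio matters most because both channels share one patch, so differences in patch curvature largely cancel. Identify them by conductance, with MscL steps about three times the size of MscS steps.

The first technically sound ramp will supply the primary value. That choice would be risky in cell-attached recordings from mammalian cells, where early responses are often partial and a variant's sensitivity may appear only after repeated suction, apparently as cytoskeletal support gives way. Membrane excised from a bacterial spheroplast has no such cortex, and the smaller steps here are ordinary MscS openings. We therefore need neither extra cycles nor separate response classes.

An analyst unaware of the variants will score the traces and exclude those with unstable seals or unrecovered baselines. Ramps two and three will document repeatability. Each spheroplast will contribute one ratio, and we will report differences from the parent channel with confidence intervals adjusted for six comparisons.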